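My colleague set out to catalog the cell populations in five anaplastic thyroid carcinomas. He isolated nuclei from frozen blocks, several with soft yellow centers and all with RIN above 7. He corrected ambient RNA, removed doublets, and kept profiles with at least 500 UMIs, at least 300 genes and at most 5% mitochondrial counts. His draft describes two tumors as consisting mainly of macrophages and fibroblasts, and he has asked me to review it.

The malignant cells of those two tumors may be among the discarded nuclei. Soft yellow centers suggest necrosis, and tissue dying before surgery can give mitochondria-rich profiles despite intact RNA. A 5% limit can then remove most of a sample.

The essential revision is to raise the limit to about 50%, calculated as 100 × mitochondrial UMIs / total UMIs. He should keep his other filters and report each tumor's losses at 5%, 10% and 20%.

Next, he should run SCTransform with mitochondrial percentage regressed out, and cluster. Any remaining high-mitochondrial group needs its own label and subclustering for lineage markers, proliferation and inferred copy number.

Because 50% rests on little evidence, the tissue must help decide what stays. Good RIN argues against degradation, but cleaved caspase-3 staining in adjacent sections is stronger support because it bypasses nuclear isolation. He should retain supported populations, drop low-complexity clusters with no lineage, and present the catalog with and without the recovered nuclei. If the signal instead follows poor preparation, strict filtering stands.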